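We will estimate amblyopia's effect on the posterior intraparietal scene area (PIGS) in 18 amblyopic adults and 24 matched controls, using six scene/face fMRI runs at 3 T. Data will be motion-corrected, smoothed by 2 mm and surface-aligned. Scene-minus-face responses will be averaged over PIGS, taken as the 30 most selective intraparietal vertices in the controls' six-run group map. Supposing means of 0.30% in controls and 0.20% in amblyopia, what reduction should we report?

If I reported a one-third reduction and it proved wrong despite clean motion correction and alignment, where would I look? PIGS might be displaced in amblyopia, but that requires a systematic shift comparable to the patch's width. Ordinary individual scatter seems likelier, and would affect both groups equally in an independently chosen region.

This region isn't independent, though. I would be picking the 30 best vertices from the controls' data, then measuring those same data. Their favourable noise and anatomical quirks get selected into the 0.30%, while the amblyopic group gets no such advantage. If between-person variation per vertex is roughly 0.2%, the standard error across 24 controls is about 0.04%. Selection could plausibly add one or two standard errors, or 0.04 to 0.08 percentage points, which is much of the observed gap.

I therefore wouldn't report 0.10 percentage points, or 33%, as amblyopia's effect. The true reduction is probably smaller and could be zero, and only reanalysis can establish it. I would measure each control in a region defined from the other 23, applying those same regions to the amblyopic participants. Alternatively, I would localise everyone's PIGS individually with three runs and measure with the other three, which also accommodates displacement.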